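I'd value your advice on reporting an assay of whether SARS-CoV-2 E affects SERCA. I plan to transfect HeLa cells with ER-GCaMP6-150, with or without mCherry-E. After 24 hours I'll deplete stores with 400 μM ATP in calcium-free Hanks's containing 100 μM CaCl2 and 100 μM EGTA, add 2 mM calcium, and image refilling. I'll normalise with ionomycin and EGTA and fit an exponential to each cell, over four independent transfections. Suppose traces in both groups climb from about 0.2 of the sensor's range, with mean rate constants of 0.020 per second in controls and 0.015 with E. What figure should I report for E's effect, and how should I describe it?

Let's start with the arithmetic: 0.015 divided by 0.020 is 0.75, so the time constant lengthens from 50 to about 67 seconds.

Could different starting gradients explain that? We would need appreciably different depletion, yet both groups start near 0.2, where the sensor responds well. Cytosolic calcium is unmeasured, but a large starting difference is unlikely after the same depletion in very low calcium.

Next we ask what else sets the rate. Calcium must enter the cell before SERCA can pump it, and some leaks back out of the ER. A simple added leak through E would tend to lower the plateau and raise the rate constant, so it is a poor explanation for slowing. Reduced store-operated entry could contribute, however. The sensor also flattens as stores fill, so we should show the plateaus and call the constant apparent.

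We can report that E lowered the apparent rate constant of ER refilling by 25%, from 0.020 to 0.015 per second, with an interval calculated across the four transfections. We describe this as slower ER refilling, consistent with reduced SERCA activity. Putting a percentage on the pump itself would need uptake measured in permeabilised cells at fixed calcium.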